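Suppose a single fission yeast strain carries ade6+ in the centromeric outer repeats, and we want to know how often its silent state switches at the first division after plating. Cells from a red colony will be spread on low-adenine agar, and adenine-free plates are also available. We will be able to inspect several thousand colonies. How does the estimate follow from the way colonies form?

A hasty count of colonies growing without adenine would mix cells already expressing the reporter with those that switch later. Growth is the better guide when shortlisting a deletion library for partial silencing defects, but here one strain's switching is being measured.

Each colony descends from one cell. If one daughter of a silent founder switches and both states are then inherited, half the colony is red and half is white. Therefore, first-division switching frequency is approximately half-sectored colonies divided by all colonies from silent founders, excluding wholly white ones. The sectors record the event itself, so score colour.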